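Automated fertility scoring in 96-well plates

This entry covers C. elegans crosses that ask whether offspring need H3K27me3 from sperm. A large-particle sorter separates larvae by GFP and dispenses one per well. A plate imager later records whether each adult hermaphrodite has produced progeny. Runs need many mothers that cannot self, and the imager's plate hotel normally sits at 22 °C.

The usual choice is an easily expanded fog-2 stock, with plates left in the hotel. That risks a false negative however many wells are read, because the sterility reportedly needs mes-3/+; fem-2(ts) mothers.

1. Expand mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Both mutations belong to the sensitization, so keep both.
2. Transfer L4s to 24 °C and use their GFP-positive daughters, which develop warm and become feminized. Verify that unmated ones leave no progeny.
3. Mate them at 15 °C to GFP-negative sons of heterozygotes, also grown at 15 °C. Use GFP-positive brothers in parallel to supply marked sperm.
4. Incubate offspring at 15 °C and load plates only for imaging. This temperature is known to work, and warmth may not help.
5. Compare fathers within each GFP class over three independent runs. Unmarked sperm should leave most of both classes sterile, so widespread fertility calls for checking mothers and temperatures before invoking zygotic rescue.
6. Test shortcuts singly beside this cross, keeping maternal temperature history fixed, because alternatives are poorly documented.
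7. Report maternal genotype and temperatures, since conclusions are limited to them.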